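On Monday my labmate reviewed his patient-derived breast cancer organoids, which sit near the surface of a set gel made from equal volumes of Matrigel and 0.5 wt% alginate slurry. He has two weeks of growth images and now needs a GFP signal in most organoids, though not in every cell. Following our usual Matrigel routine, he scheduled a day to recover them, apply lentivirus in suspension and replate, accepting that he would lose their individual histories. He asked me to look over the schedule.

He can probably keep those histories. Recovering the organoids makes sense for pure Matrigel, which admits almost no transduction once set. His 1:1 alginate microgel composite behaves differently, whatever its Matrigel content or bulk alginate's pore size might imply. He should add the lentivirus directly to the overlying medium and anticipate labeling in roughly 80–90% of organoids. Since the evidence covers only one reporter and organoid type, he should first try a few doses in spare wells, with vector-free, suspension-transduced and pure Matrigel controls, and count green organoids a few days later.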